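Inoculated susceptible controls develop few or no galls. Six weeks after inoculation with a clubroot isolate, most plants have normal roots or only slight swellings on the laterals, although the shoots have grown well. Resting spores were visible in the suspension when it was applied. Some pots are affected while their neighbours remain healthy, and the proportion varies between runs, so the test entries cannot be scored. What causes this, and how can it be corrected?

Patchy, weak clubbing most often means that too few viable spores are infecting, because the inoculum is weak or the mix dries out early on. Visible spores may be dead or immature. Prepare suspension on the day from mature galls stored at −20°C, avoiding repeated thawing, and count it to 10⁷ to 10⁸ spores/mL. Dip the roots of week-old seedlings, then add 1 to 2 mL at each stem base, stirring often because spores settle.

Uneven moisture would particularly explain healthy pots beside diseased ones, since zoospores need free water. Wet the mix thoroughly before planting and stand the pots in shallow water for the first two weeks, then water normally.

Also check pH and temperature. Limed compost or hard water can push the mix towards pH 7 and suppress disease, so aim for 5.5 to 6.2. Keep the root zone at 20 to 25°C, as galls develop slowly below about 17°C.

To separate these causes, compare the current inoculum with a fresh or proven batch on a universally susceptible Chinese cabbage such as Granaat, under both your usual conditions and wet, acidic, warm ones. Failure with one batch implicates the inoculum, while failure under one regime implicates the conditions. Include your usual control in case it resists this isolate.

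If the isolate is weak, bulk it up on Granaat first, and resume screening once at least 90% of controls club.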